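A plant virologist who delivers red and green viral reporters together would naturally expect equal contributions. Cells showing both colours should then reveal how many genomes start replicating per cell. But the shares can be unequal, making such cells scarce, and the calculation responds by reporting too few genomes.

Psychologists meet something similar when mapping the places in a picture toward which remembered dots drift. Told to find four attracting points, a model finds four, even if it must merge and misplace the real regions. Both calculations bend their answers to accommodate something decided beforehand.

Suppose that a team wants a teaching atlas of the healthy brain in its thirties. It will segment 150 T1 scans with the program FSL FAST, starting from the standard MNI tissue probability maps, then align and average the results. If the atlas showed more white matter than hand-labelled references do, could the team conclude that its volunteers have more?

The MNI maps, known as priors, are decided beforehand, like the equal shares and the four points. The tissue boundaries are what can bend. The analogy cannot say which way, but FAST started like this appears to label too much white matter and too little grey. Averaging retains that shared tilt, so the excess need not belong to the volunteers.

Even priors used only as a starting point can bias this program. The team should segment without priors and average those maps to make its own, matched to the volunteers' age. It should then segment again, applying the new priors both at the start and in the final classification, and compare volumes with hand labels on held-out scans before interpreting any excess.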